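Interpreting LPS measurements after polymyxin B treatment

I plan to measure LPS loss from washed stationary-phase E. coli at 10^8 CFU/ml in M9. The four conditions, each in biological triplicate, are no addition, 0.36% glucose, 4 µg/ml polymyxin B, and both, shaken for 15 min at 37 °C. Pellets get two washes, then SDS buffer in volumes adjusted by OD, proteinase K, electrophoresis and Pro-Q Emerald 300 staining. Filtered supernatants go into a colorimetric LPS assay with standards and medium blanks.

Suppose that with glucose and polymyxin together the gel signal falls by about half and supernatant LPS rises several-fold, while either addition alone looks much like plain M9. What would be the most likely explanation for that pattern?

Let's start with what the two measurements tell us together. Less LPS in the pellet and more in the filtrate means that material has left the cells. Glucose alone does little, so we aren't seeing ordinary release on feeding, and polymyxin alone does little, so simple extraction by the drug isn't enough either. A halving and a several-fold rise fit together because the supernatant starts from a low baseline.

Could we just be bursting cells? To explain the gel, lysis would have to release roughly half the LPS within 15 minutes. But we load by OD, and a disintegrated cell loses its turbidity along with its LPS, so the remaining cells would give much the same signal per OD. Empty envelopes that still pelleted would, if anything, raise that signal. Polymyxin at this dose can make cells leaky and kill them, but wholesale disintegration this quickly is unlikely. Some lysis could add to the supernatant reading, yet it explains the pellet result poorly.

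We might also wonder about polymyxin binding lipid A and masking it in the colorimetric assay. That would tend to lower the reading, whereas we see a rise over a control containing the same dose. The gel stain detects oxidized sugars after SDS treatment, so it gives us an independent check. Masking could make us underestimate release, but it is unlikely to create this pattern.

So our likeliest explanation is that polymyxin B causes substantial shedding of outer membrane LPS, and that this requires metabolically active cells. Glucose supplies starved cells with energy, plausibly restarting the LPS synthesis and transport that let the drug disrupt the surface. We would need inhibitor experiments to establish that particular link, and these measurements don't tell us whether the LPS leaves as vesicles or fragments, or whether its loss causes death.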